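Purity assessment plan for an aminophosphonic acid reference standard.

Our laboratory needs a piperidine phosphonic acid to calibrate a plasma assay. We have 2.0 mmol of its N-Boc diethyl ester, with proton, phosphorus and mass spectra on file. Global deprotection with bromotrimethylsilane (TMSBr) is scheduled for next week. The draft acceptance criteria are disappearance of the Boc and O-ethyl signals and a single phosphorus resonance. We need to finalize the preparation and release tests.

A spectrum can lose every O-ethyl signal and show one phosphorus resonance while the sample contains N-ethyl amine. The ester groups leave as ethyl bromide, which can attack the deprotected nitrogen at ambient temperature. Leaving out base is unreliable protection because these anhydrous conditions may supply insufficient acid. Since routine workup is unlikely to remove the impurity, our priority is to prevent it with 3-mercaptopropyl silica plus triethylamine in the reaction. The base presumably promotes capture by the thiol, and without thiol it could promote N-alkylation.

Experience with this pairing is confined to one compound family, and the extent of alkylation without it is uncertain. A 0.20 mmol pilot will therefore proceed as follows.

1. Calculate grams of dry silica as substrate mmol times thiol equivalents, divided by loading in mmol/g. Four equivalents at 1.0 mmol/g require 0.80 g.
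2. Suspend silica, substrate and 0.80 mmol of triethylamine in dry acetonitrile under nitrogen.
3. Introduce 1.6 mmol of TMSBr dropwise at 0 °C, then stir at room temperature.
4. Monitor quenched aliquots by LC-MS until all three protecting groups are removed, adding TMSBr if cleavage stalls.
5. Filter, rinse with acetonitrile and evaporate. Hydrolyze the silyl esters for one hour in aqueous methanol, and pool with an aqueous methanol wash of the solid.
6. Desalt by ion exchange, converting to the hydrochloride if solubility requires it.

Release testing will include an explicit search for material 28 mass units above the target. Both the monoethyl ester and the N-ethyl amine have that mass, so we will distinguish their methylene protons, near 3.9 and 3.2 ppm respectively. Only desalted samples will be assessed, because triethylammonium imitates the latter signal. Monoester calls for further cleavage. N-ethylation calls for a fresh pilot with more thiol and a shorter reaction before we commit the remaining precursor.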